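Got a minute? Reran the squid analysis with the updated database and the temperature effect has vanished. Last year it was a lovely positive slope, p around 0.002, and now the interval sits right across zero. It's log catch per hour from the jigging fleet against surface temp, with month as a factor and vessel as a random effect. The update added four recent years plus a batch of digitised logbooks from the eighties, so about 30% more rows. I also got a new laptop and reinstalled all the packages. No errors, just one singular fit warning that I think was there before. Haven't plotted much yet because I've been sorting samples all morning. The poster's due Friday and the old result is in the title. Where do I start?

Start by running last year's exact data through the script on the new laptop. If the old slope comes back, the software is cleared, and my bet is on the eighties logbooks. If it doesn't, compare row counts, default settings and package versions. Then fit the old data plus only the recent years, and the old data plus only the logbooks. Take the old rows from the new database for one more run, in case they were revised.

Next, plot log catch per hour against temperature, coloured by batch, and plot both against year. In the logbooks, look for different units (pounds or boxes, nights instead of hours, Fahrenheit), missing values entered as 0 or 999, and different treatment of zero catches. A few impossible temperatures can flatten a slope by themselves.

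If the records are sound, the likely problem is that your model has no year term. Changes in stock size, lights and jigging machines can mask a temperature effect or create one. Add year as a factor, plus fishing area if you have it, and fit that to both the old and full datasets. The slope then describes temperature differences within years. Also add a random effect for trip or year-month, since catches taken together aren't independent and last year's p value may have been optimistic. If the recent warm years are responsible, try a smooth temperature term, because a peak at intermediate temperatures can give a flat straight line.

The singular fit probably means the vessel variance is estimated at zero, which rarely moves a slope much. Check it with VarCorr, and make sure vessel IDs are consistent across batches.

Give this until Wednesday or so. If the effect stays gone in clean data, show the estimates for each period side by side. I'd change the title now to something like "Does squid catch rate track sea temperature?", which works whichever way it comes out.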